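In network motif analysis, it is unsafe to assume that thousands of edge-switched random networks make a p-value stable. In a directed transcription factor network, separate runs of 10,000 can give visibly different count histograms for the same subgraph, and p-values extrapolated from z-scores can differ by many orders of magnitude.

Reading concentration as count is also unsafe. Concentration divides a subgraph's count by the total of connected subgraphs of that size, so it can fall while the count rises. The two give considerably different p-values for some subgraphs in a bacterial metabolic network, and can rank constructed networks in opposite order.

To expose both problems:

1. Establish which statistic your program tests, and have it save the counts from every random network.
2. Repeat the randomization with identical input and different seeds, preserving each node's incoming, outgoing and bidirectional degrees. Four runs of 10,000 networks is a starting point.
3. Compare histograms, means, standard deviations and verdicts across runs.
4. Compute significance for both count and concentration, and label each. Which one matters biologically is a separate judgment.

Successive switched networks are correlated, and correlated samples carry less information than independent ones. This likely explains the disagreement between runs, possibly because the sampler lingers in poorly connected clusters of networks. It may instead simply switch too little between samples, in which case more switching should help. Reruns can expose the instability under either explanation.

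When runs disagree, the first thing to try is more switching between samples, followed by another comparison. If they still disagree, report significance as unresolved.

Agreement does not prove a result correct, and some problems survive perfect sampling. Null counts can be Poisson, binomial or multimodal, so do not take tiny p-values converted from z-scores at face value, even when the histogram looks bell-shaped. Empirical p-values avoid assuming normality but resolve only to about one over the number of samples. Counts of different subgraphs can also be strongly correlated, so do not treat each motif as independent evidence.

Rerun instability is established for one subgraph in the E. coli transcription factor network under NetMODE's switching schedule, which Kavosh shares. How often it occurs is unknown. For other subgraphs, undirected networks or other schedules, such as FANMOD's per-edge switching, assume neither stability nor failure, and make the same comparison.

By default, run the randomization four times, compute both count and concentration, and report the spread across runs instead of a single p-value.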